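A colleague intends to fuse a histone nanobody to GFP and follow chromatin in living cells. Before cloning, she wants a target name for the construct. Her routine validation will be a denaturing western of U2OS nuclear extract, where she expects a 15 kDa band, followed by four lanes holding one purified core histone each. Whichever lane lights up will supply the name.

The plan needs an H2A–H2B lane, because even a denaturing band can belong to a dimer binder. Chromatibody gives such a band while missing every individual core histone. Its preference for the dimer repeats in ELISA, although the western evidence is pictorial and confined to that nanobody. She should run dimer, single histones at matched amounts, and extract together. A lone reactive histone settles the name. If only the dimer reacts, she should add soluble partner to each blotted histone in an overlay, compare subunits with dimer by ELISA, and label the construct an H2A–H2B probe once both agree.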